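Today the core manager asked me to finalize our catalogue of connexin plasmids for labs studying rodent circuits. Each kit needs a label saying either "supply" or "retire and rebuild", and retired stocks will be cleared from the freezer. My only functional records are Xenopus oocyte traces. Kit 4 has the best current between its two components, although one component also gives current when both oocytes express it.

Retiring kit 4 now could throw away something our users need. A connexin that pairs with itself in oocytes may not do so detectably in mammals, though nobody knows how often this happens. I'll mark it pending and have both self-combinations and the mixed combination patched in mammalian cells lacking Cx43 and Cx45, against untransfected pairs. If only the mixture conducts, and the error bars exclude meaningful leakage, I'll supply it with advice to run single-variant animal controls. I'll request a rebuild if the unwanted current appears there too.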